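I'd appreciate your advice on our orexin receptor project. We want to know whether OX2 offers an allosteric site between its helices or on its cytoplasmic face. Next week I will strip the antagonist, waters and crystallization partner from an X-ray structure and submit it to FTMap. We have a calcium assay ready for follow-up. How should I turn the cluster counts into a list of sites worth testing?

Those counts come from placing small organic probes around a rigid, water-free protein, clustering their favorable positions, and counting the clusters that overlap. In soluble proteins, 16 signals druggability. In GPCRs like yours, a sizeable minority of real allosteric sites get fewer, sometimes around ten. Competing hot spots may be sharing out the probes, or the pocket may suit few probe types, in which case ranking could miss it too.

My plan would be to run FTSite as well as FTMap on the helical domain. Accept any pocket holding FTMap's hot spot 0, 1 or 2, or matching a top-three FTSite prediction. Then pool counts within each pocket wherever centers lie closer than 5 Å, and add whatever moves into the leading three. Pooling rescues some known sites, while its ability to reveal new ones is still open. Keep anything scoring 16, too, and put aside the orexin and lipid sites.

Known interior pockets usually rank this high, although most examples were crystallized with their modulator. Seek compounds for your shortlisted pockets and test them in the calcium assay.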